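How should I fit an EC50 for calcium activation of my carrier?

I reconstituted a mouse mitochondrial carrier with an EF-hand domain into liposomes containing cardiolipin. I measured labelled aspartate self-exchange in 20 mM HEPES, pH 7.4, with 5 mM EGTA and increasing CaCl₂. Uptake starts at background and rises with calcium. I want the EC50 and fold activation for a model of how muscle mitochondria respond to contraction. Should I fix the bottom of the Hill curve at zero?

Hold off on fitting, because the curve may describe your liposomes. Anionic lipids need counter-charges, and in low-salt buffer, removing divalent cations can abolish transport. Calcium then rescues even an unregulated carrier. Your model would inherit a false switch. Repeat the experiment with magnesium supporting the membrane throughout.

1. Treat buffers with Chelex at 3 g/L before adding magnesium. Check residual calcium by ICP-MS if you can.
2. Strip the protein for 30 minutes with 50 mM each of EGTA and EDTA. Desalt into 5 mM EGTA without EDTA, which would bind magnesium.
3. Reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Keep magnesium in gel-filtration and wash buffers.
4. Assay in your HEPES/EGTA buffer with about 1.5 mM free Mg²⁺. For one metal, total = free + total EGTA × free/(Kd + free), using the apparent Kd for your pH, temperature and ionic strength.
5. Compare no calcium with 6 mM total CaCl₂, which gives about 1 mM free. Calcium displaces magnesium from EGTA, so this buffer needs only about 1.5 mM total MgCl₂. Readjust the pH.
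6. Run the transport domain alone in both buffers. Similar stimulation means the sensor is not responsible. If it is inactive without calcium, titrate magnesium until uptake plateaus.
7. Test a folded mutant with alanines replacing the calcium-coordinating residues. Full activity argues against magnesium or trace calcium activating that site.
8. Divide initial rates by the moles of protein incorporated.

Fit an EC50 only if the wild type still responds and neither control does. Use a multi-metal calculator for intermediate calcium levels, and let the baseline float. If the response disappears, these data justify no calcium term.

The evidence for this artefact comes from one carrier, and membrane destabilisation is inferred. A leakage assay would test that explanation.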